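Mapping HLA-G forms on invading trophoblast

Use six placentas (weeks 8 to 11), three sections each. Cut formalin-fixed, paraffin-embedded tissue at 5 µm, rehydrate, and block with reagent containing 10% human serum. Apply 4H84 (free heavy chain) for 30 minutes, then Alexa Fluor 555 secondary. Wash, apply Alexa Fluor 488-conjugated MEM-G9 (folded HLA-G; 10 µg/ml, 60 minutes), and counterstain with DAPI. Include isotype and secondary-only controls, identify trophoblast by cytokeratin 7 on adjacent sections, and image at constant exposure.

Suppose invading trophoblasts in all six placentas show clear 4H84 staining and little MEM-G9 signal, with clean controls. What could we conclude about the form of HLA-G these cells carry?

Reading these two signals as the balance of HLA-G forms assumes that tissue processing treats both epitopes alike. Sharing a section does not ensure that. MEM-G9 needs the native, β2-microglobulin-associated conformation, whereas 4H84 recognises a linear α1 epitope accessible on unfolded heavy chain. Formalin cross-linking, solvents and hot paraffin tend to destroy or mask conformational epitopes, and they can expose the 4H84 site on molecules that were folded in life. The errors therefore reinforce each other.

To produce your result, processing would have to remove most MEM-G9 reactivity while sparing 4H84 binding. That is the expected behaviour of these antibodies, since 4H84 works well in paraffin sections and MEM-G9 is suited to live cells and frozen tissue. Your isotype and secondary-only controls exclude background, but cannot show that MEM-G9 could have stained anything. All six placentas would share the same artefact, and heat retrieval would not reliably restore the native fold.

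The detection also differs, because 4H84 gets amplification from a secondary antibody while MEM-G9 is directly labelled. That could contribute a severalfold difference in brightness, which constant exposure does not correct. It probably matters less than epitope loss, but it also prevents you from treating the channel ratio as a molecular ratio.

You can conclude that the invading trophoblasts express HLA-G, but you cannot conclude that they carry mainly free heavy chain or lack the folded form. Most likely they carried substantial folded HLA-G that became undetectable during processing. To distinguish the forms, stain freshly isolated, live extravillous trophoblasts by flow cytometry, and use lightly fixed frozen sections for location, applying each antibody separately with comparable detection. Also take HLA-G-positive cells, such as JEG-3, that stain with MEM-G9 when alive, and put a pellet through your paraffin protocol. Loss of their signal would demonstrate the artefact directly.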